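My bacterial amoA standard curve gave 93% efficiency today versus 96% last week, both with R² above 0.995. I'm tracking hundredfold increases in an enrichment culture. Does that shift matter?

No, that shift doesn't matter. Efficiencies of 93% and 96% are both good, and they correspond to slopes of about -3.50 and -3.42, a difference you can easily get just by remaking a dilution series. A hundredfold increase moves your samples by about seven cycles, far beyond that variation.

Quantify each plate against its own standard curve and carry on. If you'd like an easy check between runs, include an aliquot of the same enrichment DNA on every plate. I'd only remake the standards if efficiency kept sliding to below about 90%, or that reference sample shifted by more than about twofold.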